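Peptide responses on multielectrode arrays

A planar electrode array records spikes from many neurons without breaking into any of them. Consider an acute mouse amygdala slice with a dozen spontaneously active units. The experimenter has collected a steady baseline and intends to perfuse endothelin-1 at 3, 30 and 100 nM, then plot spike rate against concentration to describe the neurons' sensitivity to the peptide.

This slice contains contractile blood vessels, and every planned dose is high enough to constrict them. Constriction can shift neurons relative to the electrodes, so vanishing units would not demonstrate neuronal receptor signaling. Pilot 50, 100 and 200 pM instead, each on a fresh slice, while imaging a large vessel. Use the highest concentration that leaves the vessel unchanged and spike waveforms stable for 30 minutes. Expect about 200 pM, although this limit is only loosely established. Measure rate changes there, even if they are modest.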